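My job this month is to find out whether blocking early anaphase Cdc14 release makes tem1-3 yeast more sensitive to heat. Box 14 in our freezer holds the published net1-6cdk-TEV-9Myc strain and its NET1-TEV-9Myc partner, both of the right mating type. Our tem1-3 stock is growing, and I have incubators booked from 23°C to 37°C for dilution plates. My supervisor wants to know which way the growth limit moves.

Ordinarily I would cross both freezer strains and let the tagged wild type control for Myc. That fails if the tag matters only on mutant Net1. Here it could flip my answer, since the tagged allele reportedly aggravates mitotic exit mutants that the untagged allele suppresses.

So I will first amplify the substitutions without the tag, install them scarlessly at native NET1, and sequence the full gene, including its stop codon. That strain goes into the tem1-3 cross. Evidence for the reversal is thin, so I can spot tagged versions alongside to check.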